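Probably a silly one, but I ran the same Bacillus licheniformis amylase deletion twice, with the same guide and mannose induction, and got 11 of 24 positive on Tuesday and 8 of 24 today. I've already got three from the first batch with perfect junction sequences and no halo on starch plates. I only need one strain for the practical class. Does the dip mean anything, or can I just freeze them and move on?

Freeze them and move on. The difference between 11 of 24 and 8 of 24 is well within sampling noise: at a true rate of 40%, you'd routinely see anywhere from about 5 to 14 positives. Correct junctions and no halo give you both genotype and phenotype.

If the editing plasmid is still present, cure it first and confirm loss of its resistance. Freeze all three from single colonies in 15 to 20% glycerol at −80 °C, using one for the class and keeping two as backups. Freeze the parent too, so the students have a halo to compare against on the same plate.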